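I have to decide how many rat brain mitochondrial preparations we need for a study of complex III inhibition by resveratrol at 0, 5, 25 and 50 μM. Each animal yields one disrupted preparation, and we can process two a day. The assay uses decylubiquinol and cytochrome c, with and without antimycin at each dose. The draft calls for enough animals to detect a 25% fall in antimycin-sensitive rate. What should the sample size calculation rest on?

The proposed endpoint combines two measurements, and the treatment has a chemical route to altering either. When an added substance competes for an enzyme's substrates, the background seen after blocking the enzyme may exceed the background present while it works. That error is systematic, so replication only makes it more convincing.

Here the upper doses could raise the antimycin-insensitive rate, probably through electron transfer that bypasses complex III. I might get a highly significant fall in calculated activity with the total unchanged. Worse, a study sized only for that fall might estimate the total too loosely to tell me whether it had moved, and I'd have spent the animals without answering the question.

I'll therefore size the study to resolve the components. A pilot should give me the spread, across preparations, of each rate's change from its own vehicle. The change in sensitive rate equals the change in total minus the change in background, so I need an interval on the total narrow enough to distinguish no change from a fall that would explain the whole loss. I'll specify now that the main figure carries all three rates against dose in common units. Only after seeing which one shifted will I discuss inhibition, and I'll reserve material for oxygen consumption in case it's the background.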